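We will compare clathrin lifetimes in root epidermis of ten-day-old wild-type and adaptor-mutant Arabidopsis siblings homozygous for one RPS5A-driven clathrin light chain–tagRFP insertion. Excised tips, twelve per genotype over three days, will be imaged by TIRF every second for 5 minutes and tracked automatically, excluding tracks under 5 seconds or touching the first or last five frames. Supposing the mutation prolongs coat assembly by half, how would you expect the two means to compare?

Excluding tracks that touch either end of the movie preferentially removes long events, so it will act slightly more strongly on the mutant. This would seriously mask the effect if lifetimes approached the usable window of about 290 seconds. Clathrin events at the plant plasma membrane, however, typically last tens of seconds. As a rough illustration, a 20-second event fits within the window about 93% of the time and a 30-second event about 90%. The long tail loses more, but too few events lie there to conceal the shift. The 5-second cutoff likewise raises the shorter mean proportionally a little more, compressing the ratio without changing its direction.

The mutant mean should therefore be clearly longer. Since assembly occupies most of a coat's visible life, I would expect roughly 1.3 to 1.5 times the wild-type value, for example high twenties against 20 seconds. Siblings carrying the same reporter insertion are well matched, and twelve roots per genotype, analysed as one mean per root, are a reasonable basis for detecting that difference.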